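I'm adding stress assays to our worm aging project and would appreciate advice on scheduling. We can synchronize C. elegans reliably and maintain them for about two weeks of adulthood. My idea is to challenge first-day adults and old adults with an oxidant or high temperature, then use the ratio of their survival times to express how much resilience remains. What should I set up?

Set up more ages first, because your ratio assumes that first-day adults are the strongest. On acute juglone they can be weaker than day 12 animals, with the best survival around day 3. In liquid assays of worms aged at 25°C on FUdR, resistance can keep building until roughly day 6 at 42°C and day 10 in severe peroxide. For 37°C on plates, expect early adults to beat old ones.

1. Start cohorts on different dates so that adult days 1, 3, 5, 8 and 12 coincide.
2. Add 25 µM FUdR at adulthood to stop internal hatching. Repeat the early comparisons without it, as it can alter heat survival.
3. Test juglone, chronic paraquat and heat, using at least three independent groups of twenty worms per age.
4. Find each assay's best age and use that as your denominator.

Don't dismiss an early gain as a dosing artifact. Differences in juglone uptake are untested, and the peroxide gain persists when feeding is impaired. Other labs get conflicting trends, so run a small pilot before committing your calendar.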